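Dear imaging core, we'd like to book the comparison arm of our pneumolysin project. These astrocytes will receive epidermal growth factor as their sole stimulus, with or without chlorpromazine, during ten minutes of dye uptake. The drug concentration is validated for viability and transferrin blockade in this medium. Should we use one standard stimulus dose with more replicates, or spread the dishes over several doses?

You are pairing a stimulus with an inhibitor validated without it. That can mislead when both strain the membrane, since their joint damage may obscure inhibition. At higher pneumolysin doses, for instance, chlorpromazine increases cytotoxicity and ceases to block uptake, which can be mistaken for pathway independence.

That problem requires a stimulus that injures membranes. These dishes get only a growth factor, which binds a receptor and makes no pores, so there is no toxin damage for the drug to aggravate.

Book the single dose with more replicates. Bring the usual vehicle and drug-only dishes, and we'll normalize each stimulated trace to its matching control.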